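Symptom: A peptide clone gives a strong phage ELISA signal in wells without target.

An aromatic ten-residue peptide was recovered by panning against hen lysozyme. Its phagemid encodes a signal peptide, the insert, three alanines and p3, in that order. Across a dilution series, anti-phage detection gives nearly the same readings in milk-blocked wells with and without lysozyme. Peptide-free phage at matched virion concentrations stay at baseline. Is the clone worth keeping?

Test whether the clone binds the blocker or the plastic. Prepare target-free wells blocked with milk, albumin or a protein-free reagent, along with unblocked wells, and titrate the clone beside peptide-free phage. Include lysozyme-coated wells for each blocker, and keep the washes identical.

Background confined to milk suggests binding to a milk component. Background that is strongest on bare wells and persists across blockers suggests binding to polystyrene. Keep the clone only if a reproducible, concentration-dependent preference for lysozyme emerges. Otherwise, discard it and pan again, depleting on blocked wells and alternating blockers.

Recloning would come first if the peptide were displayed through the long, tagged linker of an antibody phagemid. A hydrophobic peptide combined with that linker can bind blocked wells even when control phage are clean, so it deserves a retest on a minimal spacer. This clone is already joined to p3 by just three alanines. There is no long linker to remove, and the ordinary investigation of a sticky clone is the right one.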